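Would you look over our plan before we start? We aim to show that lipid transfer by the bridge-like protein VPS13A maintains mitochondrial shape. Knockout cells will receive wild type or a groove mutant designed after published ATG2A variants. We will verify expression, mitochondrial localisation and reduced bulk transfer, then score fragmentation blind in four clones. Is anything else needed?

Your conclusion depends on the mutant keeping everything except the activity you targeted, and none of those checks fully tests that. An intervention often damages neighbouring functions that use the same components, so its target looks more essential than it is. Modellers meet this when they scramble a neural network's connections to test learned wiring. Scrambling can also leave strongly driven neurons with too little inhibition, which probably explains much of the resulting collapse.

For you, the neighbouring function is holding two membranes together. If that weakens, all four clones might stay fragmented, and you would attribute a contact defect to lipid transfer. There is limited evidence that ATG2A transfer mutants tether poorly. Whether your VPS13A mutant does is unknown.

Add a tethering measurement, because without one, failed rescue cannot establish that transfer is required. Sitting on mitochondria doesn't prove attachment to another membrane, and bulk transfer falls when tethering does. Compare the purified proteins for capture of fluorescent liposomes by bead-bound membranes, including subsaturating concentrations and a no-protein control. Match lipids, vesicle sizes and partners to your transfer assay. If capture is impaired, or you cannot measure it, report that tethering remains an alternative explanation.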